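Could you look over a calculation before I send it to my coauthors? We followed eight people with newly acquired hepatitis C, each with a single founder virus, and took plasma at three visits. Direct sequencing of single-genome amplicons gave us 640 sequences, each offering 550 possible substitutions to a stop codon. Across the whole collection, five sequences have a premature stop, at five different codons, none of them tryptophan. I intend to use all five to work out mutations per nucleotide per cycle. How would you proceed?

I would use all five, as you propose. The count needs reducing when the same stop turns up repeatedly in one person, particularly at successive visits. Such genomes are usually descendants of a single mutant, probably sustained by intact virus sharing their cells. Your stops all lie at different codons, so they cannot be copies of one mutation. They also miss tryptophan codons, where APOBEC3 editing would create stops that need a separate rate.

Your denominator is T = 640 × 550 = 352,000. Leave identical sequences in, because each gave you a chance to see a fresh error. Treating the three substitutions at a base as equally likely, μ = 3 × 5/352,000, or about 4.3 × 10⁻⁵ per nucleotide per cycle.

Your main limitation is the small count, so display the exact 95% Poisson interval prominently. It runs from roughly 1.4 × 10⁻⁵ to 1.0 × 10⁻⁴. Tell your coauthors that no stop was repeated, and that the figure may still be somewhat high, since even a lone stop can be inherited or introduced during reverse transcription.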